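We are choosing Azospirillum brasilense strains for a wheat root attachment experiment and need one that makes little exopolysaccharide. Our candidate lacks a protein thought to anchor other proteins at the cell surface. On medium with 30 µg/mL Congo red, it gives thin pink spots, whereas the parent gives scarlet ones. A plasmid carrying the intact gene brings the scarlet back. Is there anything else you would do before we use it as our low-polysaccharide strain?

I would find out whether your candidate simply grows badly on Congo red. A surface anchoring defect may weaken the envelope enough for a normal staining dose to become inhibitory. Fewer cells then yield a pink spot even if each makes normal exopolysaccharide (EPS). The plasmid would rescue that too. The evidence for this effect is narrow and comes from Myxococcus, so test it directly, using your usual medium, temperature and incubation time.

1. Put the parent, candidate, rescued strain and an established EPS-deficient control on plates that differ only in the presence of dye. Judge the amount of growth apart from its color. Thinness confined to dye plates points toward toxicity.

2. Make the most important measurement by spreading tenfold dilutions on both media, with 1.5% agar and three replicates. Disperse clumps first. Even a solid-looking spot can have lost most of its founders. Convert counts to colony-forming units (CFU) per mL and calculate:

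Plating efficiency = CFU/mL with dye ÷ CFU/mL without dye.

Fold sensitivity = parent efficiency ÷ candidate efficiency.

3. Examine EPS with calcofluor white and trypan blue on separate plates. The Myxococcus starting recipes use 50 and 20 µg/mL respectively in 0.5% agar, and may need adapting. Check that your parent stains, the negative control barely does, and all strains grow similarly. Use less dye if growth is held back.

4. If the candidate proves sensitive, probe its barrier alongside the parent's. Compare bulky or hydrophobic antibiotics, such as vancomycin and rifampin, with a small one, such as ampicillin, allowing for natural resistance. Extra susceptibility limited to the former suggests outer membrane leakage.

Use the candidate as intended if several stains are weak at comparable growth. If only Congo red survival is impaired, describe it as dye-sensitive with no EPS defect detectable by these qualitative stains, and choose another strain. If it has both defects, poor root attachment could not be attributed to EPS alone.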